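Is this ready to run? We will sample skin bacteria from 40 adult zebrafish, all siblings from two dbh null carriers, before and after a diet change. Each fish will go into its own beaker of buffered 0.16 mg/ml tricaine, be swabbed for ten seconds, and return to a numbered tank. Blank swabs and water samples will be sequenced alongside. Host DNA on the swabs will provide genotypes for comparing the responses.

Background contamination is what reviewers will ask about, and your blanks and water samples should reveal it. The weaker point is that a paired design needs everyone back for the second sample, while your method of restraint is borrowed from wild-type work. Even a gentle measurement causes selective dropout if one class of subject cannot tolerate the preparation for it. You have only about ten homozygotes, and you could identify them from their first swabs only to find that many are no longer alive to give a second.

So one change is needed. Tricaine at 0.16 mg/ml often kills adult dbh homozygotes, while 0.08 mg/ml lets them survive. The sensitivity is unexplained, and concentrations in between have not been shown to be safe. Occasional deaths also follow mating, so postpone any breeding until sampling is over.

Fill every beaker, including the first, at 0.08 mg/ml, which takes 20 ml of buffered 4 mg/ml stock and 980 ml of system water per liter. Leave time for slower induction, watch each fish in fresh water until it swims properly, and revisit the tanks that evening and the next morning.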